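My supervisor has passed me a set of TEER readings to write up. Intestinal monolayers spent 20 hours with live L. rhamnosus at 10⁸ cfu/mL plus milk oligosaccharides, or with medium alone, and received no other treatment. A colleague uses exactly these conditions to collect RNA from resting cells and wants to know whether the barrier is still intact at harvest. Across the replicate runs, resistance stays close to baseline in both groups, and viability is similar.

Monolayers carrying a heavy lactobacillus inoculum can hold their resistance until a toxin arrives. If I were choosing a protective dose, these readings would therefore settle nothing, and I would titrate tenfold around 10⁵ cfu/mL under challenge. But my colleague's cells are never challenged, and the question concerns the very conditions that were measured. The ordinary comparison is right. I will divide final TEER by baseline, compare treated wells with medium controls across runs, and report that the barrier remains intact at harvest, giving the difference and its uncertainty.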